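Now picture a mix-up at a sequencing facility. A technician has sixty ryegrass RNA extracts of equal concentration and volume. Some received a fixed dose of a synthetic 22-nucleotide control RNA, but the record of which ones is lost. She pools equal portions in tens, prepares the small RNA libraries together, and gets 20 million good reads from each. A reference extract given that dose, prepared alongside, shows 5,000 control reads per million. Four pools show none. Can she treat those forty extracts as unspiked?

Ask yourselves what determines the signal from one positive sample. If she were looking for a natural virus infection, it would depend on how much virus the plant held and how vigorously the plant diced it. Those vary so widely that a pool full of infected plants can look negative. She couldn't borrow a detection limit from a strong library, and she would need RT-PCR on the pools and then the individuals.

But her target came out of a pipette, at a fixed dose, after extraction. Every positive tube has the same amount of the same molecule in a similar background, and the plant's silencing has no say in it.

So go ahead and divide. One spiked extract among ten should give about 5,000 over ten, or 500 reads per million. At 20 million reads, that is about 10,000 reads. Even a severalfold loss during library preparation would leave thousands, and she saw none. She can label all forty extracts unspiked and turn to the remaining two pools.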